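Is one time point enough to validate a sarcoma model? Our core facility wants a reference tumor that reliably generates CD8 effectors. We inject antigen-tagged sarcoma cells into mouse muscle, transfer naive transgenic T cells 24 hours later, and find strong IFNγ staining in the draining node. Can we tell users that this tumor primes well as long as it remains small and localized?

Not yet, because you may be measuring the adjuvant effect of freshly injected, dying cells. Once melanoma is established in lung, even small, stable nodules activate naive cells in tumor-free nodes while producing few effectors. Staying localized is therefore no guarantee.

Evidence across models is mixed, so check your sarcoma directly. Add transfers a week after implantation, alongside unchallenged mice, and call your current condition the positive control. Read CD69 one day after transfer and restimulated IFNγ five days after, excluding nodal tumor by PCR. Preserved CD69 with scant IFNγ would indicate recognition with incomplete differentiation.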